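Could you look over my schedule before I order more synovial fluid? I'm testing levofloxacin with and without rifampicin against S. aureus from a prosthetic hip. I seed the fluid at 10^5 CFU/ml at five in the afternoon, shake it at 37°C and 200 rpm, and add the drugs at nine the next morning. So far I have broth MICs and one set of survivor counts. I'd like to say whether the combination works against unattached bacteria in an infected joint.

Replace your single overnight incubation with two dosing points defined by aggregate size. Cultures like yours generally contain 5–30 µm aggregates near 6 hours and visible clumps near 9. At 16 hours you are probably treating large clumps. Those are realistic, but patients also have microscopic aggregates, which may respond differently to your combination.

Spend a day checking those times with your own isolate, fluid lot and vessel, as labs disagree and clumping sometimes starts within two hours. Look at the cultures hourly, and take SYTO 9 confocal images at 6 hours and on either side.

Then dose one arm when most cells sit in 5–30 µm aggregates with nothing visible. Should that arm clump first, repeat it with less incubation. Dose the other when you can see clumps. Let size alone decide readiness.

Measure each arm's starting load after sonication and proteinase K, and match it in broth and synovial fluid controls dosed at inoculation. Disperse and count again after 24 hours. Claim broad activity only if it holds at both sizes.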